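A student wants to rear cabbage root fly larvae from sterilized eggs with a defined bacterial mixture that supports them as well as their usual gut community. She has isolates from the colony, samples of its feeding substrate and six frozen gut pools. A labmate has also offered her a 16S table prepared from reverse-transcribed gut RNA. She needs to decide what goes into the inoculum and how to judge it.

**1. Which measurements should determine the proportions?**

She should default to a DNA survey. Inocula are mixed by cell number, whereas rRNA per cell depends on taxon and growth state. The offered table could exaggerate the leader, understate its partners or rank another taxon first. Ratios can matter as much as membership: strains that support larvae in DNA-based proportions can be worse than no bacteria in RNA-based ones.

**2. How does she prepare the inoculum?**

She extracts total DNA from each pool with a bead-beating soil kit, sequences a 16S region such as V3–V4, and matches the dominant genera to her isolates. Each member's share is its mean relative abundance divided by the sum for all chosen members. Omitting taxa raises the leader's share, so she adds members if it far exceeds the surveyed range.

Plate counts of the feeding substrate set the total dose. One millilitre at 10^7 colony-forming units per millilitre for 100 eggs is an onion maggot recipe that she can use for orientation. She grows the strains separately, brings them to equal viable density in nutrient-free buffer, and combines volumes according to their shares.

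**3. How will she know whether it works?**

She compares survival and weight with natural-community and germ-free controls, counting each dish as one replicate. Survival below the germ-free level indicates harm. Hatching is insufficient, since it can be normal with a damaging mixture. She also cultures survivors' guts to check composition, because the host may not correct the ratios. If larvae do poorly, she reduces the dominant member before replacing strains.

These checks matter because the evidence is narrow, results differ among labs, and DNA has copy-number and dead-cell biases. To see how the surveys differ in her fly, she can sequence both molecules from the same pools and compare leading and rare taxa at equal read depth.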